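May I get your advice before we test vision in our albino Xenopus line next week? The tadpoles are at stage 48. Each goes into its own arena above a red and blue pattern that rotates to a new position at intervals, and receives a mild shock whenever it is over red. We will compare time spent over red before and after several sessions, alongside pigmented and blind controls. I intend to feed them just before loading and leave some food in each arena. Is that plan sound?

Yes, keep the food as you have planned. Feeding causes trouble when the measurement is the direction in which a tadpole swims after a moving pattern. Full animals often stop swimming and cannot be scored, so that test calls for roughly 24 hours without food.

Although your display turns, you pair red with a shock and measure whether the animals come to avoid it. That is a learning task, with no swimming direction to score, and hungry tadpoles learn badly. A fast could make animals with good eyes fail.

Give all three groups their normal meals through the week, feed directly before loading, and keep equal amounts of food in the arenas throughout training. Measure each animal's initial time over red, run the sessions, and compare the change between groups. Expect most sighted controls to learn and very few blind ones to do so. This feeding practice is based on experience more than formal testing, so confirm that your pigmented controls learn before you interpret any failure among the albinos.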